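# Soluble petal pigments can survive wax embedding and then vanish during later processing

A natural colour pattern that you would expect to wash out of a tissue can still be visible in wax sections. In snapdragon flowers prepared for RNA in situ hybridization, magenta, yellow and unpigmented regions can remain distinguishable while the wax is in place. That colour can then disappear during dewaxing and in situ processing, although the evidence for both retention and loss is thin. If you take slides straight from sectioning to dewaxing, you may erase a record of which regions were coloured without ever seeing it.

The mistake is easy to make. Magenta anthocyanins and yellow aurone glycosides are water-soluble pigments held in the vacuole, and aqueous and alcoholic solutions can extract them. It therefore seems reasonable to assume that fixation and dehydration leave nothing to look at. That assumption can place the loss several steps too early. Why colour would survive embedding but not later processing isn't established, nor is the exact step that removes it.

The timing matters when you want to compare gene expression with a colour pattern. A photograph of a fresh petal shows a curved surface, whereas the hybridization signal lies in a thin slice. A photograph of that slice in wax shows the same cells that you will later probe. A workable approach is therefore to cut sections spanning differently coloured regions, photograph them in wax, and then dewax and hybridize as usual. Note which section each image shows, so that you can find it again once the signal has developed.

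How much pigment survives, and how exactly it stays in place, isn't established. Faint regions could already have been extracted, which would shift the apparent edge of the colour. Before relying on an exact boundary, halve one flower along its midline, hand-section one half fresh, and take the other through your own protocol to wax sections. With the wax still in place, compare where colour starts and ends at mirror-image positions, including faint regions, allowing for section thickness and shrinkage.

Retention across other species, developmental stages and protocols isn't established. If you only need to know a flower's overall pattern, fresh photographs are fine. When you want to relate pigment to expression within a section, look at the slides before dewaxing by default, and photograph any colour as a guide to the pigmented regions. It costs one extra imaging step, and you cannot take the picture once the colour has gone.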